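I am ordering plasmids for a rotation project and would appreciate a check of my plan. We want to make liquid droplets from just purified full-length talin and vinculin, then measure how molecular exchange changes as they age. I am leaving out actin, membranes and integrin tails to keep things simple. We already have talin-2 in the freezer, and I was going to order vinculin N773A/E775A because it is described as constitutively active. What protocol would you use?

Change the order to full-length human vinculin with N773A/E775A in the head and K944Q/R945Q/K1061Q in the tail. This matters more than anything else in the protocol.

Nothing in your mixture opens talin, so vinculin must be open enough to engage it while it is still autoinhibited. Vinculin is clasped shut at two places. Your chosen mutant loosens one, which can be enough for a binding assay, but expect essentially no droplets until both are released. The five substitutions suffice, although a smaller set might work too. Do not order the D1 fragment instead. It binds talin without condensing it, probably because it cannot bridge talin dimers.

1. Express the fivefold mutant in bacteria. A C-terminal SNAP–His tag lets you purify and label it.

2. Confirm that your talin-2 includes the dimerisation domain. Talin-1 would give smaller droplets. Talin-2 E1772A boosts condensation if you need more, but does not condense alone.

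3. Premix the stocks, then dilute into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), plus an oxygen scavenger. Count the salt your stocks contribute, because condensation is sensitive to it.

4. Try an equimolar series from 1 to 6 µM as a first guess. Image after an hour at room temperature, and choose your working concentration from the total droplet volume.

5. Look for spherical shape, fusion and recovery after photobleaching. Recovery slows with maturation, so record the time since mixing and compare different samples only at matching ages.

6. Run controls. Wild-type vinculin should fail, as should the fivefold mutant with A50I added to block talin binding. Talin lacking its dimerisation domain should condense far less.

The need to release both contacts comes from low-salt, crowded conditions in vitro. If you move to another buffer, test the double and fivefold mutants side by side.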